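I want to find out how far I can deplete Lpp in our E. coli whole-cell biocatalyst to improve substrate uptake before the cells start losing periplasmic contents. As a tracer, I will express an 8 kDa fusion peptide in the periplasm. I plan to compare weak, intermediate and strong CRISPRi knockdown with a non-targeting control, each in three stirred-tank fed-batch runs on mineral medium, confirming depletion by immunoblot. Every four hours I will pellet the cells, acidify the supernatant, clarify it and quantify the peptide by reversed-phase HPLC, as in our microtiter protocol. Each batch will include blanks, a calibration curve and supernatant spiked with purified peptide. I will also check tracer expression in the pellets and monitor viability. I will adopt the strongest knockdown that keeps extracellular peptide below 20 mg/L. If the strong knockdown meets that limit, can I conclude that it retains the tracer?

The HPLC result tells me how much intact, soluble peptide remains in the liquid when I sample. That equals the amount released only if little disappears along the way, and my protocol comes from microtiter plates, where there are fewer ways for it to disappear.

Some false reassurance is already covered. Immunoblots will expose a failed knockdown, the pellets will expose poor tracer expression, and viability should flag a dying culture. Calibration and spiked supernatant will reveal losses of free peptide during acidification, clarification and chromatography. But that spike goes in after the sample has left the reactor and the cells have been removed, so it says nothing about the preceding hours.

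In a sparged, stirred tank, bubbles continually create fresh surface. A small peptide could adsorb there, ride into the foam and end up on the wall or lid, or aggregate and spin down with the cells. Proteases on the cells or released from them could also degrade it. Worse, a leakier strain should release more protein and protease, so these losses may be greatest with the strong knockdown. Three runs could agree nicely and all read low. Finding plenty of tracer in the pellets would not settle it, because continued synthesis can replace what escapes.

Lpp depletion also tends to increase vesicle shedding. Tracer enclosed in vesicles might be discarded with the acid precipitate, while a free spike is recovered perfectly. I cannot tell how large any of these losses will be, but I am confident that my present controls do not exclude them.

So no, a reading below 20 mg/L would not by itself show retention. Before adopting the strong knockdown, I will run it without the tracer construct under the same aeration and antifoam conditions, add purified peptide to 20 mg/L directly into the tank at high cell density, and follow recovery over several sampling intervals, allowing for feed dilution. I will also check the acid precipitate from the tracer runs for peptide. If the spike persists and the precipitate holds little, I can trust the limit. Otherwise, my readings are only lower bounds on leakage.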